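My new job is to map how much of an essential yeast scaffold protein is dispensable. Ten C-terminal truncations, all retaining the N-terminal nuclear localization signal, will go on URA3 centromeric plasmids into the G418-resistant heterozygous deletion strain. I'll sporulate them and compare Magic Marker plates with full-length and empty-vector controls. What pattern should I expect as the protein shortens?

The usual fear is cutting off the nuclear import signal, but every construct keeps it.

I am, though, putting a possibly gradual decline through a pass-or-fail readout. A fading signal sinks into background before it reaches zero, so the apparent edge may belong to the assay.

I expect plenty of colonies from long constructs, then a drop to empty-vector levels. That drop could come too early, and I would label a region essential when cells can live without it. With foreign genes, this plating can lose around a third of real rescues, probably partly through background colonies, and it can miss intact native genes too. The evidence is slim and inconsistent across labs, so for truncations it's a suspicion to test.

I'll dissect every negative or borderline truncation beside both controls, starting at twenty tetrads and aiming for about fifteen wild-type spores with plasmid. After a week on rich medium, I'll replica-plate all survivors, including pinpoint third spores. Those that grow on G418 and without uracil, but fail on 5-FOA, are rescued. The shortest construct that repeatedly yields them sets my boundary, marked "partial" if its colonies are consistently smaller than full-length ones.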